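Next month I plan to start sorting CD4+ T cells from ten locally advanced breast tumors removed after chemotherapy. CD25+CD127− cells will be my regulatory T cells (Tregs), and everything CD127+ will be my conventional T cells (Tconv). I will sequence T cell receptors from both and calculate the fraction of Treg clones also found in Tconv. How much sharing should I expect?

I may get more than I would with a CD25− Tconv gate. My CD127+ tube includes CD25+CD127+ cells, which in tumors like these can resemble activated Tregs in gene expression and share clones with them. A clone present only in Tregs and these double-positive cells would be scored as Treg–Tconv sharing.

So I need three tubes: CD25−, CD25+CD127− and CD25+CD127+. I will also stain an aliquot for FOXP3, CCR8 and CTLA4 and compare those gates within each tumor. If the double-positive cells match Tregs, I will call them Treg-like, which establishes neither origin nor suppression. Two peaks would suggest a mixture.

For each patient, I will calculate my fraction against CD25− cells alone, then against CD25− and double-positive cells pooled. A clear change means that the answer depends on my gate. I shouldn't expect the first number to be zero, since substantial sharing can remain after separation.

I will report the double-positive cells as their own population and count them as conventional only if they match that tumor's CD25− cells.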